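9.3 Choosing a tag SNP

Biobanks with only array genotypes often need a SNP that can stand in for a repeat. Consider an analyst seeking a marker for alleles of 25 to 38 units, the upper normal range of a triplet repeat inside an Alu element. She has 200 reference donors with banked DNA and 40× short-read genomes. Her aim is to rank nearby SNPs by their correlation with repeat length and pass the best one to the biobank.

Size every reference donor by deep long-read sequencing of amplicons primed in unique flanks, and take the SNP haplotypes from the short reads. Although these alleles fit within a short read, few reads span them, and standard callers can disagree with amplicons in most carriers. Carriers mislabeled as short homozygotes would make a good tag look poor.

Nanopore counts can retain an offset at any depth. Apply one basecalling model to the whole panel, and check a subset by capillary sizing before treating the lengths as the standard for ranking SNPs.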